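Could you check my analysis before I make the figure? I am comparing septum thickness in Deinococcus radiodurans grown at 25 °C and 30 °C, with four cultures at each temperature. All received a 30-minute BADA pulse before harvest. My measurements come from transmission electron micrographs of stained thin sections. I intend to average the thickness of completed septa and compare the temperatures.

Measure perpendicular to each septum, using only sections in which its edges are sharp, because oblique cuts exaggerate thickness. Average within each culture, then compare temperatures with cultures as your replicates.

Septa do go missing when live D. radiodurans is viewed by BADA fluorescence, since a pulse like yours marks the outer wall and leaves cross-walls essentially unlabeled. Those images need a membrane counterstain. Your contrast comes from electron scattering, which reveals septa whether or not BADA entered them, so proceed as you intended.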